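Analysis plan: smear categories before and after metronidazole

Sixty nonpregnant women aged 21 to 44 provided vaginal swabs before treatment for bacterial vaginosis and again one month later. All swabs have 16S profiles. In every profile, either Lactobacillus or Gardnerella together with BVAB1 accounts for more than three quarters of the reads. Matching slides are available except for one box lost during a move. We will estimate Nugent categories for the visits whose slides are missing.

We will use the conventional correspondence between taxa and morphotypes. Lactobacillus-dominated profiles will be assigned 0–3, and profiles dominated by Gardnerella and BVAB1 will be assigned 7–10.

This correspondence becomes unreliable when all three taxa are scarce. Communities dominated by Enterococcus or Staphylococcus, for example, most often score 0–3 even though the point system implies 4–6, and their categories must be predicted from paired observations of each subtype. Every profile in this collection is dominated by Lactobacillus or by Gardnerella and BVAB1, so that difficulty does not arise and no adjustment is needed.

As a routine check, readers blinded to the sequencing results will score the surviving slides. We will report agreement with the predicted categories, giving the numbers of participants and of samples because each woman contributes two visits. Slides that disagree will receive a second reading. Estimated categories will be identified as such in all tables, and the before-and-after summary will be presented both with and without them.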